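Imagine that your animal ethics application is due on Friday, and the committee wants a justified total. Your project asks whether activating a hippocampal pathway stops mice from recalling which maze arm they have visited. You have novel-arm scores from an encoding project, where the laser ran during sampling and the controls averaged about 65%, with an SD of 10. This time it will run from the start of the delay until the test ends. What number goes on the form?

Request an opsin-free pilot under the new light schedule, and make the main cohort conditional on its showing a clear preference. Until then, budget for controls at 50–55%.

Why give up your 65%? Those mice were scored after the flashing had ended. Keep it going through the delay and test, and even animals with no opsin may divide their time evenly between the arms. We suspect visual distraction. The evidence is sparse, which is why you check in your own apparatus.

Now watch what happens to the application. For 80% power at a two-sided 5% level, each group needs about sixteen times the variance divided by the squared difference. If stimulation erases all preference, that difference is the control mean minus fifty. At 65%, you would request about eight mice per group. At 55%, you need sixty-four. At 50%, there is nothing to erase, and you need a different design.

So tell the committee that the pilot's mean and spread will set the total, and that chance performance will stop the main experiment.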